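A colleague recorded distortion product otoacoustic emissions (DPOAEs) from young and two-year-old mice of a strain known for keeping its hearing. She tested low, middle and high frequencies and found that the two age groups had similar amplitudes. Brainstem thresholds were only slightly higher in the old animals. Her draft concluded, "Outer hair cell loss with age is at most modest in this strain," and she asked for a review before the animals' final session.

The recordings cannot support that sentence. An old mouse that hears well can produce nearly youthful emissions with roughly half to three quarters of its outer hair cells missing at the nominally matching place. Brainstem thresholds may give little warning. Surviving cells may be enough to sustain the response, healthier basal cells may contribute, or the frequency map may be imperfect. The explanation is unsettled.

She should use the final session to collect tissue and measure survival directly.

1. Fix the recorded cochleae from both groups. Add an intermediate age, since apical loss can appear by ten months.
2. Prepare whole mounts labeled with phalloidin and a hair cell marker such as myosin VI.
3. Sample from apex to base, recording distance from the apex and including every place the paper describes. This choice matters greatly, because such mice can lose apical cells first while the base stays nearly complete.
4. Count outer and inner hair cells separately along 100 micrometer lengths, adding fields where loss is patchy.
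5. Calculate percent survival as 100 × old density / mean young density, using the same place and strain.
6. Compare survival with amplitude change at each frequency. Where they conflict, check the map and adjacent fields, but never reject a low count because the emission looks normal. Lower stimulus levels may expose a deficit, and scanning electron microscopy can show the survivors' bundles.

The evidence for the size of this mismatch is limited to males of one strain, so only her own counts can show how large it is here. If she cannot obtain them, she should write, "DPOAE amplitudes were maintained at the levels tested. Outer hair cell survival was not assessed, and substantial loss cannot be excluded."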